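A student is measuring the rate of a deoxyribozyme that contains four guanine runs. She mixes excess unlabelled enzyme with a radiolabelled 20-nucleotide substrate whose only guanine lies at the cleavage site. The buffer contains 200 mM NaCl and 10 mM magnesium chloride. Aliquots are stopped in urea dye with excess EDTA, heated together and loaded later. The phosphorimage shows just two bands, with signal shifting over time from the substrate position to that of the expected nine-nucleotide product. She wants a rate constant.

Question 1. Under what circumstances can a fast band on a urea gel be mistaken for cleavage, and what is done about it?

Answer. The mistake arises when the strand being detected is guanine-rich and brings salt into the loading buffer. It can refold within minutes of cooling, remain compact in the gel and travel like a shorter molecule. The remedy is to quench with twofold EDTA over divalent metal, ethanol-precipitate, wash with 70% ethanol, and dissolve in 7 M urea with EDTA and no added salt. The sample is then heated at 90 °C for five minutes and loaded immediately. Scission is checked by finding both fragments, rerunning the eluted band after salt-free heating, or testing a version without the ribonucleotide.

Question 2. Does that concern apply to her image?

Answer. It does not. The image shows only the labelled substrate, which has a single guanine and cannot form that compact guanine-rich fold. The guanine runs belong to the enzyme, which is invisible wherever it migrates. Any substrate that stayed bound to the enzyme would run more slowly, so binding could not explain the nine-nucleotide band either. EDTA has already stopped the reaction by binding magnesium. She can treat the lower band as product and has no reason to repeat the experiment with desalted samples.

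Question 3. How should she obtain the rate constant?

Answer. She should subtract background from each band and calculate F = P/(P + S), where P and S are the product and substrate intensities. Taking this ratio within each lane cancels differences in loading. Because enzyme is in excess, she can fit F(t) = F0 + A(1 − exp(−kt)), where F0 is the starting fraction, A is the amplitude and k is the observed rate constant. She should inspect the residuals and report k with its uncertainty, the plateau and the reaction conditions.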